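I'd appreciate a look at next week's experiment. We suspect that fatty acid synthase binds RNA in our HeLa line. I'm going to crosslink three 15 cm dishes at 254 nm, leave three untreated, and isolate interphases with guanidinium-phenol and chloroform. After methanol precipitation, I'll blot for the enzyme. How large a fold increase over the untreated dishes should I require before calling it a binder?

No fold increase settles it, because UV also raises interphase levels of proteins that have no detectable RNA attached. Ask instead whether removing RNA returns the enzyme to its normal position on a gel.

Start by replacing the methanol precipitation with lithium chloride, which collects less free protein. Emulsify 200 µL of your guanidinium-phenol interphase suspension with about 7% chloroform. Overlay four parts 3.75 M lithium chloride in 50% isopropanol. Turn the tube over slowly and rest it a minute, repeating at least four times; fast mixing wastes up to half your RNA. Vortex, spin (five minutes, 14,000 × g), rinse with 95% methanol, deplete DNA and precipitate again.

Next, divide each sample evenly, keeping proteases out. Give one half RNase Cocktail (2 µL per 15 µg RNA, at least 0.2 µL), and incubate both for two hours at 37 °C. Run input and unirradiated material alongside.

Troubleshoot unless nucleolin strengthens and β-tubulin stays flat or absent. If your enzyme's normal-mass band clearly grows with digestion, only in crosslinked samples, report binding. If not, withhold the claim and use an independent in-cell assay, as gels can overlook binders.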